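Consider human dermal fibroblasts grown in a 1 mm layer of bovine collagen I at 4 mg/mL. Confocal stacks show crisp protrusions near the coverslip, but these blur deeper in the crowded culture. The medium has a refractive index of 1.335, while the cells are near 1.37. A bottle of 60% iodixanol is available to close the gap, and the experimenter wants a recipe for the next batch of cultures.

The natural choice is to stir iodixanol into the neutralized collagen and warm it, but that mixture will probably stay liquid. Collagen sets by assembling into fibrils, and iodixanol inhibits assembly. As little as 3% can prevent gelation at 37°C, whereas these cells need about 22% w/v. The protein remains intact and can gel once iodixanol is removed.

Change the order instead. Neutralize the collagen on ice at 1x salt, add fibroblasts in plain medium, and incubate at 37°C for 30–60 minutes, until the layer is turbid and holds when tilted. Then overlay it with isotonic medium containing 22% iodixanol. Replace the overlay two or three times, allowing about an hour each time, and keep iodixanol in the bath during imaging.

How well existing fibrils tolerate soaking is not established. First compare untreated, soaked and premixed cell-free gels by tilting, and confirm that soaked gels last a full session. Then check fibroblast viability and spreading. If iodixanol must be present during setting, use a covalently crosslinked collagen.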